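Boiling bacterial spores and reading the liquid's ultraviolet absorbance is meant to measure their dipicolinic acid. Unidentified substances absorb there too, however, so a mutant almost devoid of the acid can look well supplied when read against buffer alone.

Calcium imaging through a mouse's cleared skull is meant to report neural activity. Running can also brighten a calcium-insensitive protein, possibly by narrowing vessels full of light-absorbing blood. Neither instrument can tell which part of its reading belongs to the target.

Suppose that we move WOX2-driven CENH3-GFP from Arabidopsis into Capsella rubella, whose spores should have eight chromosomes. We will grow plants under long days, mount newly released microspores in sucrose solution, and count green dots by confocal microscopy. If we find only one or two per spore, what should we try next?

Before raising the laser power, ask whose light those dots are.

| Case | Target | Other contributor | Revealing control |
|---|---|---|---|
| Bacteria | Dipicolinic acid | Unknown absorber | Unboiled aliquot |
| Brain | Calcium signal | Blood | Calcium-insensitive mice |
| Capsella | Centromeric GFP | Possibly autofluorescence | Nontransgenic spores |

In Arabidopsis, meiocytes, tetrads and young microspores can show a native green dot until the mid-uninucleate stage, while WOX2 labelling starts only at the late uninucleate stage. If Capsella is similar, more power would brighten a false centromere. That is only a suspicion, and labs disagree even about Arabidopsis.

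Next, therefore, image reporter and nontransgenic bud series at identical settings. Look for a stage with clear nuclear dots in the reporter and none in the control. Try late uninucleate spores first, with their single decondensed nucleus, and count whole-nucleus stacks. A usable stage should give a peak at eight.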